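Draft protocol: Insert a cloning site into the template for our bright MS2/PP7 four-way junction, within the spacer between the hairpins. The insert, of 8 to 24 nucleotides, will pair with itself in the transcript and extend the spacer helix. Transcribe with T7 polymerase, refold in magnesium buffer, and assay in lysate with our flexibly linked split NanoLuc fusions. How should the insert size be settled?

Comments: This edit falls inside a rigid support for two parts that have to meet. When the support is helical, changing its length also changes their relative bearing, and a short addition can do more harm than a long one.

A bare 8-nucleotide site acts as about a half turn here, so you risk a dark parent for all later clones, whatever slack the protein linkers offer. Padding it to 11 to make "one turn" won't help, since each helical step uses two nucleotides. About 18 restores part of the signal, probably by returning the hairpins to their original facing. I suggest the following.

1. Fold each full tag and count the base pairs gained over the parent.
2. Allow 33 degrees and 0.28 nm per pair, and rank by closeness to a full turn before considering distance.
3. Assay the parent and even-length inserts from 8 to 24 at matched RNA amounts, relative to wells without RNA.
4. Keep the brightest insert past the trough, expecting it at around 18 to 22 nucleotides and weaker than the parent.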